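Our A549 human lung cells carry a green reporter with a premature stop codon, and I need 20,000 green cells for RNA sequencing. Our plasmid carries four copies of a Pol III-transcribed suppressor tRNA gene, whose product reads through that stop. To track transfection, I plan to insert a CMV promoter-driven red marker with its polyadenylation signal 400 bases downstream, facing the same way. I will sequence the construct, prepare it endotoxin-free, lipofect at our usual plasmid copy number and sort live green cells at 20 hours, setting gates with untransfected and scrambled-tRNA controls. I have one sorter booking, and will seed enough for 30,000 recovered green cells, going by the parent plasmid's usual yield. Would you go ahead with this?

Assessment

Seeding for 30,000 cells when you need 20,000 tolerates a loss of one third, so I need to judge whether the new plasmid will perform at least two thirds as well as its parent. The insert makes it larger, but a marker cassette adds only around 1.5 to 2 kilobases. With copy number matched and endotoxin removed, I would expect only a modest delivery penalty. Red spillover into the green channel is also manageable with ordinary gating and compensation.

Delivery alone doesn't make a cell green, though. Each cell must produce enough suppressor tRNA to compete with termination and accumulate visible reporter within 20 hours. The insertion places a very strong Pol II enhancer and promoter just 400 bases from the genes supplying that tRNA. Pointing it away avoids head-on transcription, but a polyadenylation signal does not stop polymerase immediately. Pol II can continue for kilobases, and on a circular plasmid that carries it back towards the tRNA genes. Heavy transcription also changes local supercoiling and protein occupancy, which could disturb Pol III complexes. Having four copies offers limited protection because they all share that neighbourhood.

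Would a partial reduction matter? Readthrough restores only a fraction of normal reporter output, and at 20 hours fluorescence is still building. Less tRNA could therefore push many cells below the gate even while they glow red. Halving the green fraction would leave 15,000 cells. Sequencing would not reveal this, and the negative controls would only set the boundary, so you would discover the shortfall during your only booking. Meanwhile, the marker adds little to this sort, because green already identifies cells that received a working plasmid.

I would not commit the booking to the modified construct. Interference is far from certain, but I think it is plausible enough to threaten such a narrow margin. Use the unchanged parent plasmid for the sort, and track transfection in a parallel well cotransfected with a separate red plasmid.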